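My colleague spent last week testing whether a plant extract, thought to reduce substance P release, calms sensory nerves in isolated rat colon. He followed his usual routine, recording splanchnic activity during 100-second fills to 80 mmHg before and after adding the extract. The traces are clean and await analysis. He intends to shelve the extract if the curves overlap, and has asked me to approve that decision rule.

Overlap would not justify shelving it. In mice, such fills show no measurable substance P contribution, whereas long, forceful distension reveals roughly a third.

He should record two 40 mmHg references, apply extract or vehicle to separate colons, and then ramp to 120 mmHg over about ten minutes, scaling up the mouse rate of 1 mL/h as needed. He should compare baseline-subtracted firing as a percentage of the second reference's peak increase. Because the evidence is slight and from mice, an NK1 antagonist must reduce firing before any negative counts.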